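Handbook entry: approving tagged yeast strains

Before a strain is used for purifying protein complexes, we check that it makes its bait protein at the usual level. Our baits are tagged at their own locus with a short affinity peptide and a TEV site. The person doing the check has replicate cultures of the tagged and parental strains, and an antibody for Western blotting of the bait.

Judge bait abundance after cleaving off the tag, because even short tags can smear bands and mimic reduced expression.

1. Lyse without SDS, heat or cysteine-alkylating inhibitors, so that TEV stays active.
2. Incubate both strains' lysates with and without TEV, since the parental pair reveals unwanted protease effects.
3. Confirm complete cleavage, because leftover tag can preserve the bias.
4. Blot everything together, probing the retained portion, and divide mean tagged by mean parental signal in the loading-normalized, cleaved lanes.
5. Confirm by immunostaining, because this approach rests on one protein.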